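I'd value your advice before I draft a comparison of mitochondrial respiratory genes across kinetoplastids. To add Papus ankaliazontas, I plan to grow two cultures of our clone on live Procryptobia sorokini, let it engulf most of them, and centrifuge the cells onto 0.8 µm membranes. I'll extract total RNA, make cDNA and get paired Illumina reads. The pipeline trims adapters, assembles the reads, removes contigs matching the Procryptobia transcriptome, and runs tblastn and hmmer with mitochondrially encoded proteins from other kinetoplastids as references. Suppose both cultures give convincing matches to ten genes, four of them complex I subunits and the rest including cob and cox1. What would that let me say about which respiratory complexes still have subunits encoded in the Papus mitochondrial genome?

Kinetoplastid mitochondrial transcripts are generally abundant, and many only become readable after uridine editing, so RNA is a sensible place to look. Your membranes will also collect leftover and swallowed Procryptobia, which makes me wonder whether its transcripts could pass as Papus genes. They would have to be plentiful enough to assemble from depleted prey, yet missing from the prey's own transcriptome. That seems unlikely for abundant messages such as cob and cox1, and a false complex I assignment would need it to happen four times. Even partly edited prey transcripts should usually share enough sequence to be filtered out.

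So I'd take the matches as good evidence that the Papus mitochondrial genome still encodes subunits of complex I, complex III (cob) and complex IV (cox1). The location is inferred from homology, but it is well founded because these hydrophobic core subunits rarely move to the nucleus. Add complex V if atp6 is among the other four. Score missing genes as undetected, since divergence or incomplete editing can hide them.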